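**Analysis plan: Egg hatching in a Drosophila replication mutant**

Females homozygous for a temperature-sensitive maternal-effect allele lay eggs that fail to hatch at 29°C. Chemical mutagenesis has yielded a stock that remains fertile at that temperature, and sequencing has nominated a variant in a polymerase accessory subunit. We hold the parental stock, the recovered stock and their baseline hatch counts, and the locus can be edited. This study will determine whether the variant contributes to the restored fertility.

A verdict based only on edited flies at 29°C could label a real suppressor inactive. The recovered stock was selected as a whole genome and may depend on several variants. Alone, the candidate might improve replication without bringing any embryo to hatching. Our main comparison will therefore include slightly milder temperatures, where a small gain can decide survival.

1. **Strains.** We will make independent edits in the parent, revert the variant in the recovered stock, and introduce it into wild type.
2. **Calibration.** We will test the parent downward from 29°C in 0.5°C steps until larvae begin to appear. Evidence on the size of the useful offset is thin, so we will measure it in these flies.
3. **Conditions.** That threshold, 29°C and all intervening steps will be fixed before edited lines are scored. All will be reported, because rescue may be evident at only one.
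4. **Controls.** Every strain, including the parent and recovered stock, will be run together at each temperature. We will log temperature at the collection plates and hold maternal age and exposure time constant.
5. **Outcome.** Viability will be eggs hatched divided by eggs laid for each female. Females will be the replicates, and genotypes will be compared within temperatures.
6. **Cost.** If the variant reduces hatching alone, expected double-mutant viability will be the product of the single-mutant values. For illustration, 0.20 and 0.80 predict 0.16 without interaction.
7. **Confirmation.** We will require agreement between independent edits and, where feasible, examine early nuclear divisions.

Rescue seen only below 29°C will be classified as partial suppression. Loss of rescue on reversion will establish necessity in the recovered stock. Better hatching in that stock than in the edited parent will suggest additional contributors without identifying them. We will reject the variant only if reversion has no effect and the edits fail even near the parental threshold.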